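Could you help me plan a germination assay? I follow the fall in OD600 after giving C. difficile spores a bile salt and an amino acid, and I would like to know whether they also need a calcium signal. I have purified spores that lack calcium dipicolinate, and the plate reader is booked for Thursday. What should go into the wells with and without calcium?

Make the minus wells with ordinary, untreated buffer and label them "no added calcium." Compare them with millimolar CaCl2. Germination appears to need low-micromolar calcium, probably as a cofactor, so stripping it out would make the signal look essential.

Test depletion in separate wells. Titrate EGTA from 0 to 50 µM, closely between 2 and 10 µM. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports a trace requirement, provided that calcium alone does not stimulate. Germination in the untreated wells shows that the signal is dispensable.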